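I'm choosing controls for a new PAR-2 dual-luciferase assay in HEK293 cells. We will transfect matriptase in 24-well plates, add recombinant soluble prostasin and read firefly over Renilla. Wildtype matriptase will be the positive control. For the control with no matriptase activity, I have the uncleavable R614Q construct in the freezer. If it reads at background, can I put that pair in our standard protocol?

Use catalytically dead S805A instead. In HEK293 cells, R614Q is silent with soluble prostasin that stimulates wildtype, but it signals when active, membrane-anchored prostasin and HAI-1 are coexpressed. Your protocol would label a working zymogen as dead.

To see its activity, transfect each well with 100 ng each of full-length prostasin, matriptase, HAI-1 and PAR-2 plasmids, 50 ng of serum response element firefly reporter and 20 ng of Renilla. Expect modest induction. Hold HAI-1 constant, and make S805A, inactive S238A prostasin and each protease alone your negative controls.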